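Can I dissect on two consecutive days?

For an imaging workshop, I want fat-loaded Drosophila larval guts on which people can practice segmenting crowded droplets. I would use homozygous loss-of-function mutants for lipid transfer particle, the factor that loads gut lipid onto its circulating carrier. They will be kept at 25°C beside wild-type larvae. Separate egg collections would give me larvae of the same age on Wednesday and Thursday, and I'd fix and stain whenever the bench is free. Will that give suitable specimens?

Best answer: A rushed verdict would wrongly reject your schedule on the grounds that gut fat has to be caught within a few hours. That concern belongs to a particular experiment. Switch on dominant-negative dynamin, which inhibits endocytosis, in the absorptive gut cells of second instar flies, and most of the posterior midgut fills with droplets by 6 hours. By 24 hours they are nearly all lost, through a process that isn't understood. People using that construct should collect at around 6 hours and verify the timing against equally treated controls.

Your larvae carry a mutation in lipid transfer particle. Those mutants have lipid-loaded guts, and there is no induction whose hours you could count. You have no temperature shift to stagger and no deadline following one. Your separate egg collections already keep age consistent between the two days, and the wild-type larvae give participants a normal gut for comparison.

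Go ahead with Wednesday and Thursday, and fix and stain when the bench is available.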